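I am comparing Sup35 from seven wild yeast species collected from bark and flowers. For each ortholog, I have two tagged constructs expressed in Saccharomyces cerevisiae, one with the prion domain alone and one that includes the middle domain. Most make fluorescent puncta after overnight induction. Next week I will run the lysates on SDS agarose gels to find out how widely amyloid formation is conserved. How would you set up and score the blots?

Give all fourteen constructs an unheated lane and a boiled lane, and accept a polymer smear in either as evidence of amyloid. Do not make collapse to monomer a condition. Divergent Sup35 amyloids can partly withstand boiling, and some stay out of the gel until boiled, so the rule used for baker's yeast could make a conserved trait look lost. Keep the unheated lane too, because it alone reveals heat-sensitive polymers.

For preparation, spin the lysates for just 10 minutes at 1,600 g so that you keep the big aggregates. Mix with Tris-acetate-EDTA and glycerol sample buffer to a final 1% SDS and 50 mM DTT, then split. One tube spends about 7 minutes in boiling water while its partner waits at room temperature.

Run partners next to each other on a 1.8% agarose, 0.1% SDS gel. Your controls can be tagged S. cerevisiae Sup35 in its prion and soluble states. Transfer everything, wells included, and make sure boiling dissolved the prion control.

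When scoring, enter a smear lost on boiling as conventional amyloid. Enter a surviving or newly appearing smear as heat-resistant amyloid, however blank the unheated lane looks. Two lanes containing only monomer mean no detectable amyloid, although the puncta could be liquid condensates. Two lanes without migrating protein call for checks of expression, spin losses and transfer.

Never let the long construct stand in for the short one, because only one of them may need heat to migrate. Evidence for that behavior is narrow, so I cannot predict how often you will meet it.

Finally, corroborate positives in cells with both thioflavin T staining and survival for 10 minutes in 10% 1,6-hexanediol plus a permeabilizing agent. Neither SDS nor hexanediol resistance is proof alone. State the host and induction conditions for negatives, as those domains might need another prion to get started.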